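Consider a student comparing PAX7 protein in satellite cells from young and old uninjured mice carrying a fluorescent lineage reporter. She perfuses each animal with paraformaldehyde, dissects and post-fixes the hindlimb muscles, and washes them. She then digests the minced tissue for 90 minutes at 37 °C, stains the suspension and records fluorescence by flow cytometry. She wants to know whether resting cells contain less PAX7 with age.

A long digestion matters when the cells going into it are alive. In living satellite cells, dissociation activates p38 and JNK and lowers PAX7 protein. This is why cells intended for grafting are digested briefly with inhibitors of both kinases, although even that does not stop the initial PAX7 loss.

Here the muscle was fixed before it met the enzymes. Fixed cells cannot mount a stress response, so inhibitors would add nothing, and a shorter incubation might only release fewer cells. The student should keep her protocol and analyse the data in the ordinary way.

She gates single, reporter-positive cells and uses a control lacking the PAX7 antibody to establish background. Fixation time, permeabilisation, antibody concentration and cytometer settings should match across ages, with young and old samples processed together. Because autofluorescence can increase with age, each age needs its own background control. She then calculates a background-corrected median intensity for each mouse and compares the groups, treating the animal as the replicate and reporting the difference with a confidence interval.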